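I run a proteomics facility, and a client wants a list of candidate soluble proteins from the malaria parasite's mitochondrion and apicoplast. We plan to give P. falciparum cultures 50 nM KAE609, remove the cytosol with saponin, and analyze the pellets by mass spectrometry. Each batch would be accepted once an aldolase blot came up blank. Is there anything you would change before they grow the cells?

Build the list from pellets treated at 1 µM. A blank aldolase blot does not certify that other cytosolic proteins have left. Some may remain even at 100 nM and become false candidates, whereas mitochondrial and apicoplast contents can survive 1 µM.

Ask for synchronized 30–34 hour trophozoites grown with normal sodium, and qualify the saponin by showing that aldolase release requires the drug. Split each culture among vehicle, 100 nM and 1 µM for two hours. Add saponin to 0.05% without a washout, rinse twice in PBS, and dissolve in 2% SDS. If a batch keeps aldolase, investigate its age and the saponin before using more drug.

Analyze equal parasite equivalents. Normalize each protein to EXP2, then divide by its normalized vehicle value. Shortlist proteins that hold steady across doses, and mark those still declining as unresolved until further doses show a plateau.

This dose is extrapolated from one enzyme's isoforms, so pilot it with several known cytosolic and luminal proteins. Large complexes and membrane-associated proteins may remain regardless, and candidates will need imaging.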